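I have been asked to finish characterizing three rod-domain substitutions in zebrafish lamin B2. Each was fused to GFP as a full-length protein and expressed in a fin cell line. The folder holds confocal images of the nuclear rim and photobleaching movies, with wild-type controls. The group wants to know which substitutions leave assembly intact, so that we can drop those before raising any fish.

A farnesylated lamin can sit at the rim and recover slowly even when it polymerizes badly, because its lipid holds it to the membrane. My images and movies could therefore miss the same defect. Before dropping anything, I'll make wild type and all three mutants with the CaaX cysteine changed to serine, then image and bleach both sets. Each mutant gets compared with wild type of the same background, at similar expression. Extra mobility or cytoplasmic signal appearing only without the anchor would suggest masking. The evidence comes from fly lamin, so these pairs will test it in fish.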